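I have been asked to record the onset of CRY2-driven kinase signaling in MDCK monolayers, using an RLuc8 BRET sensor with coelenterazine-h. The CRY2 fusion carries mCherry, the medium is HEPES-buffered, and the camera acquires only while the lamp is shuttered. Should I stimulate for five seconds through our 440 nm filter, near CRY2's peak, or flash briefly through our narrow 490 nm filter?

Most people would worry about lamp light leaking into the images, but the shutter deals with that.

What it cannot prevent is the stimulus reaching the machinery that makes my signal. If that machinery changes, the numbers move even when the pathway stands still. I remember that yeast pheromone can increase fluorescent protein per cell regardless of promoter, for reasons unresolved, making unregulated genes look induced.

My equivalent would be light changing the luciferase reaction, and in HeLa cells it does. Five seconds near 440 nm can suppress RLuc8/coelenterazine-h emission for up to about two minutes after the lamp goes off. Excited substrate may be responsible, though that is unproven. Taking a ratio is no protection, because a 10% loss of cyan alone would raise yellow/cyan by 11%. If MDCK cells are similar, I would mistake that for the very onset I want.

So I choose 490 nm, where CRY2 can still be activated. I will begin with one 100 ms flash at roughly 55 µW/cm², pick fields in the red channel, and use the least light that consistently brings mCherry to the membrane. Because this is a different cell line, I will also flash monolayers containing sensor and substrate without CRY2. Both their cyan emission and their ratio should remain unchanged.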